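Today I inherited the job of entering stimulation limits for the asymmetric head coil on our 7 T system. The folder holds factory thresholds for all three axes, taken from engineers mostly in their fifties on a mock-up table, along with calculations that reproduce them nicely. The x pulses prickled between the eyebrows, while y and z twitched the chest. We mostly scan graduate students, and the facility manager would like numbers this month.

Ordinarily I would subtract 20% throughout, but that may leave x too high even if y and z hold up. Facial thresholds rise especially steeply with age and footward placement, perhaps 20 mT/m per centimeter, and those engineers were older and never imaged. Matching calculations fix neither problem. I will measure x in the scanner on 20–30 student-aged volunteers, fully inserted in our RF coil, confirming glabella position on localizers, and set the limit below their median. That slope comes from one coil, so I will also test 2 and 4 cm outward.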